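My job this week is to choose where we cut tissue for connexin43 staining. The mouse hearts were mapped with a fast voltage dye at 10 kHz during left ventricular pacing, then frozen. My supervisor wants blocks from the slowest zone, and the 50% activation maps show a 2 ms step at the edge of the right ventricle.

That step may leave nothing to stain for. Right ventricular upstrokes often end in a slow second phase, probably the septum showing through, which can postpone the 50% crossing by this much. Before cutting, I'll check the raw traces for that shape and retime every pixel at its smoothed derivative peak, on the initial fast rise. This removes only about half the error, so even a remaining 1 ms could be false. If the step follows the two-phase traces, I'll report both timings and won't label any block slow without electrode confirmation.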